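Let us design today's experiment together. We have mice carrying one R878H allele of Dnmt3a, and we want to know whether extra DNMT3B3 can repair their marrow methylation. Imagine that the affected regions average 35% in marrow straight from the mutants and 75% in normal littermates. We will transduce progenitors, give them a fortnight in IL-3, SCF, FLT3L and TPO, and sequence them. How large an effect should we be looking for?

Most people answer forty points, assuming that empty-vector cells will sit at 35% or slip lower as they divide. In fact, you should expect those cells to climb. A dominant-negative allele leaves some DNMT3A working, and culture appears to sustain the high expression found in progenitors.

So predict the control first. It equals the fresh mutant value plus a fraction, f, of the gap to wild type. A full fortnight's pilot with empty vector gives you f. Lacking that, guess a quarter to a half, and design for a half. Our control then lands at 55%, and even complete rescue adds only twenty points. Halve the effect at the same variance, and you need roughly four times as many mice.

When the data arrive, divide the treated cells' lead over the measured control by wild type's lead over that control. That is DNMT3B3's contribution.

Would Dnmt3a-null controls climb too? They would hardly move, which is partly why we suspect DNMT3A. But the mechanism is inferred and replication is sparse, so trust your pilot over my guess.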